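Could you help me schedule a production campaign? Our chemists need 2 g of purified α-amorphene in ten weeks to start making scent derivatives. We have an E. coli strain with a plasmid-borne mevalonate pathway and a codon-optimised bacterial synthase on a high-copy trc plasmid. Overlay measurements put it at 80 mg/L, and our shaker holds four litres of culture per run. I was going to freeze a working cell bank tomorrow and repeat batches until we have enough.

Hold off on the bank. At your current titre you need at least seven runs before purification losses, and the strain may be short of synthase. High-copy trc expression can leave farnesyl diphosphate unconsumed, which feeds back on mevalonate kinase.

In weeks one and two, build a ColE1-type plasmid carrying only the synthase under T7. Introduce it into a DE3 derivative of your strain, as T7 needs its own polymerase. Pair it with a moderately expressed lacUV5 pathway on p15A.

In week three, test it against an otherwise identical trc strain at several inducer levels, following product through 72 hours. You could need only a third as many batches, but experience is sparse and some synthases gain little. Bank whichever performs better.

From week four, grow quarter-full flasks of Terrific Broth with 4% glycerol and one-fifth volume of nonane, harvesting after 72 induced hours at 30°C. Dry and evaporate the overlay under reduced pressure, then elute from silica with hexanes. Schedule runs as 2,000 mg divided by (4 L × measured titre × fractional recovery), rounded up.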